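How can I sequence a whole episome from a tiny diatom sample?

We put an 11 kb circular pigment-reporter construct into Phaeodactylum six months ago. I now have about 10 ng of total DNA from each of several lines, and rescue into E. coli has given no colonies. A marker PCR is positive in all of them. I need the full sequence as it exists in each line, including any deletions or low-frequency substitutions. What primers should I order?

Order one pair that looks as though it would make only a 130 bp amplicon, and run it with PrimeSTAR GXL. On a circle you also get a product that starts at the forward primer, passes the reverse site, travels all the way round, passes the forward site and finishes at the reverse primer. Despite competition from the small product, you lose little efficiency relative to outward primers. You also gain an internal copy of both sites, whereas back-to-back primers leave you blind to about 50 bases.

1. Choose sequence that occurs once in the construct and is absent from the host. Face the primers inward without overlap, with about 130 bp between 5′ ends and roughly 85 bp between 3′ ends.
2. For each 10 µL, combine GXL buffer, 200 µM dNTPs, 0.25 µM of each primer, 0.25 U polymerase and up to a few nanograms of DNA. Less than a picogram of episome can be enough.
3. Start at 98°C for 30 seconds. Follow with 30 rounds of 10 seconds at 98°C, 15 seconds at 60°C and 2 minutes at 68°C.
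4. Expect two bands on a 0.7% gel, and cut out the large one. For poor yields, vary the input, lengthen the extension and compare with an outward-facing control.
5. Sequence and assemble de novo, remove the terminal oligo sequence and join the duplicated ends. Genotype each primer site only from reads running past that primer's 5′ end.
6. Realign the reads and look for coverage steps outside the overlap, which may mark deletions. Let a clonal control set the substitution cutoff. Background under 0.3% supports calling at 0.5% with bases above Q30.

Your construct is at the top of the established range of about 8-11 kb, and other enzymes and spacings have not been compared, so try one line first. Reading mismatches beneath the primers is expected but unproven, and the small product could donate primer sequence, so verify mixed positions there with another amplicon. A single integrated copy gives no long band, but a tandem array does, so the band is not evidence enough of circularity.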